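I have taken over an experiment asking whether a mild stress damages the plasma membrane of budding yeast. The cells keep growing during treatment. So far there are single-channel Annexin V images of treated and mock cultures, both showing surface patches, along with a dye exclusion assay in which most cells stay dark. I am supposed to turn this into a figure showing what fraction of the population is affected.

What would make an unharmed cell stain? Its bud scars would, since they expose phosphatidylserine, and roughly every second log-phase cell has one. Mock subtraction won't rescue me if stress changes the age mix or wounds cells that already stain. These images can't tell scars from injuries, so I need new ones.

After gentle Zymolyase digestion in sorbitol, I'll use red Annexin V followed by Calcofluor white and take full stacks. Chitin collects at wounds as well as scars, so shape has to decide: I drop patches at rings and keep patches at spots. The figure will show the percentage of cells with any patch outside scars in each culture, with lysed and uniformly labeled cells shown separately. The scar background rests on little evidence, so I'll measure it in our mock.

Could a wounded cell stay dark? Apparently most do, because calcium lets them reseal promptly. I'll cross stress or no stress with 20 mM EGTA or none, giving undigested cells 15 minutes in DAPI. Heavy uptake requiring both would support transient wounds, though possible sensitization by EGTA keeps me from calling it the true rate.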